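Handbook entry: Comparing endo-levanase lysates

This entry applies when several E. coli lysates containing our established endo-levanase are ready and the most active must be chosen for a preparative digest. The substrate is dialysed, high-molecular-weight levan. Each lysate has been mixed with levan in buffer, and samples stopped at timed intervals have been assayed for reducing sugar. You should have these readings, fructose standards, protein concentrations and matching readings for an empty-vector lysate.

1. Rank the lysates by their initial rate of reducing-sugar release. Every cut creates a reducing end, so this rate follows hydrolysis directly. Ranking becomes unreliable when activity is judged by the clarity of levan agar, which partial digestion can make cloudier. These readings come from a chemical assay of liquid samples, so the ordinary calculation applies.

2. Convert the readings to micromoles per reaction using the fructose curve, allowing for dilution and sample volume. This puts all reactions on one scale.

3. Fit a line to the early, linear points, because later points can underestimate activity as the substrate is used up. If there is no linear stretch, dilute the lysate and repeat.

4. Subtract the matching empty-vector slope to remove any contribution from the host.

5. Divide by the milligrams of protein added, so that a more concentrated lysate gains no advantage. Report micromoles per minute per milligram, and take the lysate with the highest reproducible value forward to the digest.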